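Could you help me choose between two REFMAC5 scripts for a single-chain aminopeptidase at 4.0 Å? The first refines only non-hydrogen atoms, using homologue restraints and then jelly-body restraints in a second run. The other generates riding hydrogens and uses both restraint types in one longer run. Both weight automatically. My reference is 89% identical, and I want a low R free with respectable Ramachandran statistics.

The second script rests on the idea that more prior knowledge must be better, provided that nothing extra is fitted. That is unsafe in any modelling problem, since each added term has a say in where the optimum lies, and needn't move it towards the truth.

Here the supposedly costless addition is the hydrogens. At worse than 3 Å in REFMAC5, they usually leave R free about half a point higher. I can't tell you why, as the cause hasn't been established, and later releases may differ. Choosing that script for its apparent thoroughness would probably give you a slightly worse fit.

Use the first, and check that it says MAKE HYDROGEN NO. Keep its automatic weighting. Give the homologue stage 40 cycles, and the jelly-body stage 20 at sigma 0.01. That order pulls the model towards the reference and then lets it settle into your data, and it is the best first bet, although it doesn't always win. If you later want hydrogens to ease clashes, compare otherwise identical runs with and without them, and expect to pay a little in R free.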